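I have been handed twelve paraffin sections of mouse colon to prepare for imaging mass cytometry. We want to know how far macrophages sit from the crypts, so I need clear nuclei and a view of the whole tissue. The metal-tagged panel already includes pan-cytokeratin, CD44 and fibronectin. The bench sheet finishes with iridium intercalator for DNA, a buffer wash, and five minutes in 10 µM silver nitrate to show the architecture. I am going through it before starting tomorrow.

I am crossing out the silver. Even this dilute, it can form flakes with the iridium already on the section. Those flakes would register in both channels and could pass for nuclei, so ignoring silver later would not rescue my cell positions.

After the intercalator, I will wash in Tris-buffered saline, dip in doubly distilled water and dry. My three structural markers can supply the architecture. I will rescale each so that its 0.5th percentile becomes zero and its 99.5th becomes one, clip to that range, and average those that stain well.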